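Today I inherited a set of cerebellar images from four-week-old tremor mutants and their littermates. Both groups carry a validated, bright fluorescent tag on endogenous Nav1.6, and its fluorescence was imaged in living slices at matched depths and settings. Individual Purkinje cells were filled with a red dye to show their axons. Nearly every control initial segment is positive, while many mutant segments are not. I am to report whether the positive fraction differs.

I would distrust this pattern if it came from immunostaining paraformaldehyde-fixed sections. There, masked epitopes or a weak antibody can hide the channel more in one genotype than the other. I would then restain with glyoxal and a better antibody before claiming any reduction, finding segments by their Kv1.2-positive pinceaux to avoid the crowded ankyrin-G signal in the granule layer.

These slices were alive, however, and the light came from the tag itself. There was no fixative to mask anything and no antibody to bind poorly. The dye also tells me which axon belongs to each Purkinje cell, independently of the channel signal. Restaining would address a problem these images cannot have.

I'll go ahead with the ordinary analysis. I'll code the files, score every filled axon by one criterion, and calculate 100 × positive segments / segments examined for each mouse. Then I'll compare genotypes with mice as the replicates. If the difference holds, I'll report that fewer mutant segments have detectable Nav1.6, leaving sodium current to the electrophysiologists.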